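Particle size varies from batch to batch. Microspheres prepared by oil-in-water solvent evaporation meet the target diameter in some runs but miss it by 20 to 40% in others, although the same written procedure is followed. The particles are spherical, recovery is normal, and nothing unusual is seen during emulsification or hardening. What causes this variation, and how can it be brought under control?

The most likely cause is variation in mixing that the written procedure does not capture. Droplet size is set during emulsification, and changes in impeller depth, vessel width, batch volume or actual speed can shift it substantially while still giving good spheres and normal recovery. Use one vessel and mixer, mark the clamp positions, and verify the speed under load. If magnetic stirring forms the droplets, keep to the same plate and bar, since different models can deliver different agitation at the same rpm setting, possibly enough for a miss this large. Fix the addition point, addition rate and mixing time as well.

Next is the viscosity of the organic phase, since a thicker solution gives larger droplets. Volatile solvents such as dichloromethane escape during dissolution and transfer, concentrating the polymer. Weigh the capped vial, replace any lost solvent just before use, and keep to one polymer lot. Hold both phases at a set temperature, which also steadies the evaporation rate.

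The third candidate is the stabilizer. With PVA, incomplete dissolution or a change of grade alters how well droplets resist coalescence. Use one lot, dissolve it fully with heat, make up the evaporated water, and confirm the concentration by drying a weighed sample.

To separate these, first measure three independent samples of one batch, mixing well each time, because settling or clumping can mimic a process problem. Then check the records for misses that follow an operator, stirrer, lot or stock solution. Finally, make three batches on one day with common stocks and a fixed setup. If they agree within about 5 to 10%, introduce freshly prepared solutions one at a time to see whether the variation returns. If it never does, the setup was probably responsible. Agreement on one stirrer does not tell you whether another will match, so compare batches from common stocks on both before using them interchangeably.

During those runs, photograph a drop of emulsion immediately after mixing and again during hardening. Differences present from the start point to mixing or viscosity, whereas droplets that grow instead of shrinking point to poor stabilization.

That early image also makes a useful routine check, because oversized droplets can still be mixed further before they harden. If you need tighter control than this achieves, sieve the product or move to membrane emulsification.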